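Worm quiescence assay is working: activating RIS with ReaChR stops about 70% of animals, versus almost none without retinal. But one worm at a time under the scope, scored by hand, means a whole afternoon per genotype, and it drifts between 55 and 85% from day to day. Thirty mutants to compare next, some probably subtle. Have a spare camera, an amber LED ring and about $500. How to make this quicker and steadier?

I'd film 20 to 30 worms at once and measure speed with the free Tierpsy Tracker, since graded slowing reveals subtler phenotypes than stop counts.

- Buy an Arduino, LED driver, infrared backlight and long-pass filter (roughly $200). Remove any infrared blocking filter from the camera.
- Start with 60 seconds of baseline, 30 of amber and 60 of recovery, normalizing each worm to baseline.
- Match your scope's irradiance across the arena. If the ring is weak, shrink the arena and move it closer.
- Standardize age, lawn, temperature and settling time, and use fresh retinal plates kept dark, since degradation could explain your drift.

Run three plates per genotype on each of three days against same-day wild type, treating plates as replicates. Include controls without retinal, and retest hits independently.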